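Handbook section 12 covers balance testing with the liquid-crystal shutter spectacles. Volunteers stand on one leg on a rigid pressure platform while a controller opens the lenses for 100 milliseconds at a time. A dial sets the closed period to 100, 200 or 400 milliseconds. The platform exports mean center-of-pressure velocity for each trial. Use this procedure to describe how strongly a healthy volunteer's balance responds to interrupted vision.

Most people would first fit a slope of velocity against closed time. However, turning the dial both removes vision and slows the flicker, and sway has probably reached its plateau at the first position. A flat slope can therefore hide a large response.

1. Calculate closed / (open + closed) and 1 / (open + closed), in seconds, because both change. The positions give 50% at 5 Hz, 67% at 3.3 Hz and 80% at 2 Hz.
2. Record eyes-open and eyes-closed trials, so that you can see where any plateau lies.
3. Counterbalance the positions and log failed attempts, because practice and fatigue can imitate a dial effect.
4. Analyze positions as categories, since their order of difficulty is unknown. Report 100 × (condition − baseline) / baseline against eyes-open stance, expecting a substantial, similar rise at each.
5. Call a position harder only if measured velocities support it. To learn why positions differ, reprogram the controller to vary frequency and occlusion independently, because the dial cannot separate them.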